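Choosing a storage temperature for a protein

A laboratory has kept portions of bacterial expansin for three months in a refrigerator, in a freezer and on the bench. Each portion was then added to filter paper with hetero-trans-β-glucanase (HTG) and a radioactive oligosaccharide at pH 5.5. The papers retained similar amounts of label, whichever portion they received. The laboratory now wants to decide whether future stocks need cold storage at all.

Such counts arise mainly from HTG alone. At its optimum, pH 5.5, expansin adds little, so active and dead stocks look alike. Stimulation is strongest at pH 4.5 and moderate at 6–6.8. Evidence is limited, so test fresh expansin at pH 4.5, 5.5, 6 and 6.8, choosing the largest reproducible ratio of blank-corrected counts with and without it. Include 0.33 mg/ml bovine serum albumin throughout, since real stimulation survives it while nonspecific protein effects are suppressed. Then reassay the stored portions against a fresh dose curve, validating this use before recommending a temperature.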